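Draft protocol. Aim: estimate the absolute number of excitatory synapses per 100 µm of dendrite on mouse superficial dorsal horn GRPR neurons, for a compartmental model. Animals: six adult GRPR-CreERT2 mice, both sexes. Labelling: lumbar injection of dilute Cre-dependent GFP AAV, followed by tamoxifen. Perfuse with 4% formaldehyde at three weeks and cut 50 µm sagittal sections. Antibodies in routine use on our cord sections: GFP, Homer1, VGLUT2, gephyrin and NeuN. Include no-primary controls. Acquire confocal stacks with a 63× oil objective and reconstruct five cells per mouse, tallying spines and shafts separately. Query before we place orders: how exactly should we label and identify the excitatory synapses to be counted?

The obvious method is to count Homer1 puncta within GFP dendrites. Since the model needs an absolute number, I have to consider both spurious puncta and unlabelled synapses.

Puncta belonging to neighbouring cells could overlap a dendrite, but sparse GFP and inspection of individual optical sections should keep that error small. Requiring an apposed VGLUT2 bouton would add specificity at too high a price. Myelinated low-threshold afferents mainly use VGLUT1, and many C fibre terminals stain weakly for VGLUT2, so I would discard real sensory input. Spines alone won't do either, because shaft synapses count too.

That leaves Homer1 itself. It stains well without antigen retrieval, but scaffold composition varies between excitatory synapses. Crisp routine staining and clean no-primary controls cannot show what fraction it misses, and that fraction could differ between spines and shafts. I want a second postsynaptic marker. PSD-95 is the natural choice, although conventional antibodies reach it poorly in fixed cord, and the pepsin used to expose it can damage GFP labelling. A nanobody should penetrate much better without digestion.

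I think undercounting with Homer1 alone is a real risk, though I cannot put a size on it for GRPR cells. I would order a directly conjugated PSD-95 nanobody and combine it with GFP and Homer1, keeping VGLUT2 as an optional descriptor of the input. I would count every punctum positive for either scaffold that lies within a GFP spine or at the shaft membrane across consecutive optical sections, scoring double-labelled puncta once and dividing by three-dimensional dendritic length. Before the main series, I would use spare pepsin-treated sections to check what fraction of synaptic AMPA receptor puncta the two markers capture, and carry that shortfall into the model as uncertainty.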